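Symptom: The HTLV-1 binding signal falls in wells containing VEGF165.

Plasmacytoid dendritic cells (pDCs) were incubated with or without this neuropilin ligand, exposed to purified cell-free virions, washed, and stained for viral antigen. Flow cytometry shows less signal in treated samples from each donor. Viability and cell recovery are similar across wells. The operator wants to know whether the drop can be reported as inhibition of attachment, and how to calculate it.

Likely cause: This is ordinary competition. VEGF165 binds neuropilin, which the virus also uses for attachment.

Competition becomes an unreliable prediction when virus is presented within an intact matrix, either on infected cells or as isolated viral biofilm. Embedded virions appear to be shielded, and a long, multivalent competitor such as heparin may even promote adhesion. Here the input was purified cell-free virions, so there is no surrounding matrix to shield them or form a bridge. The usual analysis applies.

Action:

1. Gate on live, single, CD123-positive cells, using identical settings for all samples.
2. Take background fluorescence from pDCs that received no virus but went through the same washing and staining.
3. Confirm that treated and vehicle wells received equal virus input, cell numbers and incubation times.
4. Calculate percent inhibition as 100 × [1 − (treated signal − background) / (vehicle signal − background)]. Use the same fluorescence statistic throughout, and make sure the vehicle signal is well above background, since a small denominator makes the result unstable.
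5. Do this calculation within each donor before summarizing across donors.
6. Titrate VEGF165 if you need an estimate of potency. Include the envelope's receptor-binding domain as a reference inhibitor. A plateau short of complete inhibition is plausible because the virus has other attachment partners.
7. Report that VEGF165 reduced binding of cell-free HTLV-1 to pDCs, giving the dose and the variation between donors.

No repair to the assay is needed, and conjugate counts or matrix preparations would add nothing to this conclusion. Keep the claim to the binding of free virions, which is what was measured.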